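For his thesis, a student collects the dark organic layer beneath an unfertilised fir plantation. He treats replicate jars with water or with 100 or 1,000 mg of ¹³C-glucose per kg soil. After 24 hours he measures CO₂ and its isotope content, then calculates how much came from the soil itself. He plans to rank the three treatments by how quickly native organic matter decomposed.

**1. Would less soil-derived CO₂ at the high dose demonstrate slower decomposition?**

No. Microbes can change fuel to glucose and still degrade organic matter to meet their nitrogen needs. A modest fall in native respiration can accompany a severalfold rise in gross nitrogen mineralisation, so his ranking could be upside down.

**2. Which measurement would reveal this?**

He should run ¹⁵N pool dilution beside a repeat gas incubation. Matching jars for all treatments receive well-mixed ¹⁵NH₄Cl at about 3 mg N/kg and 99 atom%. KCl extracts taken at 0, 4 and 24 hours provide ammonium-N (M) and its ¹⁵N atom% excess (E). Over time t:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Ammonium concentration alone would miss whatever microbes promptly consume.

**3. What may he then conclude?**

He should express each flux as its difference from the water control. Two decreases support slower decomposition, and two increases support faster decomposition. Reduced respiration with increased mineralisation shows decoupling, which hints at faster breakdown without proving it. How widely this occurs is uncertain, so he should check soil from other stands before generalising.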